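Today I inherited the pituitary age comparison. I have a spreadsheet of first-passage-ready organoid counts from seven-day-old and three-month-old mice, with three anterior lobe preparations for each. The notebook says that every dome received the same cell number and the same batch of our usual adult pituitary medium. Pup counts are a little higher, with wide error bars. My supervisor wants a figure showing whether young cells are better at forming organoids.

What catches my eye is that the pups were only ever tested in a medium tuned for adults. That heavily supplemented mixture suppresses neonatal organoid formation, so I would expect a small gap even if their capacity were far greater. Perhaps young cells already make enough of some factors themselves, although that is unproven. No reanalysis of this spreadsheet will recover the missing growth.

I need at least three fresh preparations per age, each plated in both the usual medium and a stripped-down one. For that, I'll keep the base plus RSPO1, EGF, SB202190 and cholera toxin at our normal doses. I'll seed 10,000 cells per dome and count everything on the same culture day.

The figure will show all four conditions and lead with the stripped-down comparison, backed by an age-by-medium test that respects the pairing. Pup yield should jump while adult yield stays put. Few data support this recipe, so I must check both expectations. I'll also divide efficiency by each suspension's SOX2-positive fraction, since pups start with proportionally more stem cells.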